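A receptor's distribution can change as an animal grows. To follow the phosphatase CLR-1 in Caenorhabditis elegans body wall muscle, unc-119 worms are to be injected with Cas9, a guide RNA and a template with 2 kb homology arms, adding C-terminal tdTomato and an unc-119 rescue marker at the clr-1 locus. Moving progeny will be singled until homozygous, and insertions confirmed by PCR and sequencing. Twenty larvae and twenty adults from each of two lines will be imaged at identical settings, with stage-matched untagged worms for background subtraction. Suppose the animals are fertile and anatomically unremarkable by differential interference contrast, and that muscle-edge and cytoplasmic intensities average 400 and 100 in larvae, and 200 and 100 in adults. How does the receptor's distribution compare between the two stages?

The obvious reading is that CLR-1 is concentrated at the muscle edge at both stages, but less strongly in adults. The edge-to-cytoplasm ratio falls from 4 to 2, entirely through a halving of the edge signal.

This could mislead if the bulky tdTomato tag disabled the receptor or sent it to the wrong place. However, these animals are homozygous for the insertion at the native locus, so tagged CLR-1 is their only supply. Substantial loss of clr-1 function causes fluid to accumulate in the body cavity, giving a conspicuous clear appearance and, when severe, sterility or death. Fertile worms with normal anatomy therefore indicate that the fusion works and that enough of it reaches its proper location.

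The comparison could also suffer because adults are thicker and more autofluorescent. Stage-matched untagged worms account for the autofluorescence, and loss of light in thicker tissue would dim the edge and neighbouring cytoplasm together, leaving their ratio about the same. Here the cytoplasm holds steady at 100 while only the edge falls.

The straightforward reading holds. CLR-1 is enriched at the muscle cell periphery, consistent with the plasma membrane, in both larvae and adults, and that enrichment drops from about fourfold to about twofold while the cytoplasmic level stays unchanged.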